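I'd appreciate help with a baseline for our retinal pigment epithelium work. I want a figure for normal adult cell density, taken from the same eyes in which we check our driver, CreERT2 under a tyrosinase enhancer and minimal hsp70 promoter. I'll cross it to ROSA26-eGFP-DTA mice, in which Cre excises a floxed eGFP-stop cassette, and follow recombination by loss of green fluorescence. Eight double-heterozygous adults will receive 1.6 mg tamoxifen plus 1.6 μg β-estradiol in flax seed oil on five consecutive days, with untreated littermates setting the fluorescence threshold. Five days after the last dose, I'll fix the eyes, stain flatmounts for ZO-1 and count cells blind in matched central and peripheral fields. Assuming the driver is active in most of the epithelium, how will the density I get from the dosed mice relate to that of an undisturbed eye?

The starting point is what happens to a cell after recombination. In ROSA26-eGFP-DTA, removing the eGFP-stop cassette also switches on diphtheria toxin A. This halts protein synthesis and kills the cell, with no receptor or added toxin required. The event used to check the driver therefore destroys the cells being counted.

The question is whether collection comes early enough to escape that effect. Fixation falls nine days after the first dose and five after the last, whereas toxin expression typically kills within days. Loss of green fluorescence itself takes days, so there is no dependable window in which cells are dark but healthy. With the driver active in most of the epithelium, damage should be extensive. Adult pigment epithelium divides very little, and survivors mainly cover gaps by spreading. A continuous ZO-1 network could thus persist despite considerable cell loss.

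A lesser concern is tamoxifen-independent recombination in the untreated double heterozygotes. This may be slight, but any leak would kill cells cumulatively, making those animals a less secure baseline than Cre-negative littermates. Direct effects of the dosing should be small beside the ablation.

The dosed mice will most likely give a density well below that of an undisturbed eye, with enlarged, irregular cells, disrupted junctions and possibly bare patches. The size of the deficit depends on recombination and on how quickly dying cells are cleared, so it cannot be corrected back to a normal value. Loss of green will also misreport recombination, because dead cells disappear and green survivors spread into their space.

Normal density should come from age-matched, untreated Cre-negative littermates, using the same central and peripheral fields. If both measurements must come from the same eyes, the driver should be crossed to a harmless reporter such as tdTomato, with density checked against those controls.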